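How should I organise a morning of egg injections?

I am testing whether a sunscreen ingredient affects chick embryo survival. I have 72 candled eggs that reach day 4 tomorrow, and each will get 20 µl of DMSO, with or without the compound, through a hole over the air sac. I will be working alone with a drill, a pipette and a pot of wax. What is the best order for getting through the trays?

Best answer: Inject one egg, seal it and lay it on its side within seconds, before touching another. Keep it horizontal in the incubator too.

Injecting a whole tray before sealing leaves dosed eggs upright, and even a few minutes of that reportedly increases deaths, controls included. The young embryo floats uppermost, so it probably meets concentrated DMSO beneath the air sac. Have your wax melted, labels written and a sideways rack ready beforehand.

This advice comes from bench experience, without controlled testing, so check your vehicle group's survival against uninjected eggs.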